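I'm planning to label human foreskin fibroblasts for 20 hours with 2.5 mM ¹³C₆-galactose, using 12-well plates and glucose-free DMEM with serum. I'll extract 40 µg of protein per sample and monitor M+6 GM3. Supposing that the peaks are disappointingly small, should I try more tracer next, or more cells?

Notice that you're encouraging uptake of one thing by withholding the alternative. That can create a shortage which itself lowers performance. Mosquitoes given only bacteria-laden sugar to drink die sooner than those with separate water, possibly partly from thirst, so the bacteria look deadlier.

Your cells are similarly left with galactose, which they use poorly as fuel. Lipid synthesis probably slows, and you would wrongly blame the tracer dose or cell number.

Try restoring glucose to 25 mM first, with the same tracer and no starvation. Despite the expected dilution, this reportedly labels much better than either low or zero glucose, though the evidence is only qualitative. Also add an M+12 transition. Even in high glucose, over 70% of labeled GM3 has two labeled hexoses, so sum M+6 and M+12 before judging your yield.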